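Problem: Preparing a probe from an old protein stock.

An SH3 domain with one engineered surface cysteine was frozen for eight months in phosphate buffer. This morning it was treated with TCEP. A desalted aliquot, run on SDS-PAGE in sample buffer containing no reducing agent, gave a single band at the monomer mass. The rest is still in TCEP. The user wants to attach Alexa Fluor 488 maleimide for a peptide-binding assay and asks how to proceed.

A hasty diagnosis would blame the long storage, distrust the TCEP and send the user back to repeat the reduction with DTT, costing time and protein for no gain. That change is needed when a surface cysteine has formed a disulfide dimer that survives TCEP. The thiol is then unavailable, and prolonged labeling can put dye on lysines while still yielding a responsive probe.

Here the treated protein ran entirely as monomer with no reductant in the sample buffer. A surviving dimer would have appeared at twice that mass, so the existing treatment is adequate.

Go ahead with the TCEP-treated batch. Desalt it into buffer near pH 7.4 and promptly add a fivefold molar excess of dye. Leave it for two hours at room temperature, then remove free dye. Divide the absorbance at 493 nm by 72,000 M⁻¹ cm⁻¹ and the path length to find the dye concentration, expecting about one dye per protein. Confirm the attachment site by peptide mapping, as for any new probe, and continue to the binding assay.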